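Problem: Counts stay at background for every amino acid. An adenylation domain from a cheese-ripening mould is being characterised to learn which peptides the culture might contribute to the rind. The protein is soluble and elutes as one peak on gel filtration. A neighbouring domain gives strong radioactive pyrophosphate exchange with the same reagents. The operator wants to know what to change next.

Action: Change the assay first. Exchange reports the back reaction, which an active domain may barely perform. Hydroxylamine trapping requires only forward activation. Repeat the entire panel with 10 µM enzyme, ATP, magnesium and 150 mM hydroxylamine (pH 8, 30 °C, 16 hours). Add acidic ferric chloride, spin, and read at 540 nm, subtracting matched no-enzyme blanks. Question the protein or panel only if this also fails. Verify hits by the intact mass of the loaded carrier construct. If several residues attach, restrict amino acid and ATP to roughly two equivalents to expose single loading.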